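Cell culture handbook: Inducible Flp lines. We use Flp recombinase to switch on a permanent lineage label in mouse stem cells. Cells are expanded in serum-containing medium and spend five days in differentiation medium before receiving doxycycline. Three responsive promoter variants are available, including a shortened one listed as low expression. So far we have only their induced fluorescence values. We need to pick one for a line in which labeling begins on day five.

1. Keep all three candidates, because low output does not establish tight control. Shortening can remove sequences needed for repression. Yeast GALL, for example, is far weaker than its parent GAL1 but leaks more in raffinose. Whether your variants behave similarly must be measured.

2. Place one verified copy of each at the same locus, driving the same stable fluorescent protein. A degron would conceal faint activity.

3. Read steady-state fluorescence without doxycycline in both expansion and differentiation media, using your actual serum lot. This is the deciding measurement, since silence in one medium does not guarantee silence in another.

4. Subtract reporter-free cells cultured identically. Divide each result by the corrected, fully induced signal of the strongest variant, so that all share one scale.

5. Choose the lowest leak among variants that induce quickly, strongly and evenly enough, judged with a destabilized reporter.

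6. Count labeled cells in the final line on day five and in untreated cultures at the endpoint, because even undetectable expression can cause recombination. If there are too many, add a second control over Flp activity.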